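This entry is for retroviral lineage tracing from the subventricular zone (SVZ) after unilateral neonatal hypoxia-ischemia. Planning for equal or greater labeling on the injured side overestimates yield. In rats injured on postnatal day six and injected in both lateral ventricles two days later, the injured hemisphere holds fewer labeled cells than the opposite one about two to three weeks on. The deficit is already visible 48 hours after injection, but you will need to measure its size.

Conventional retroviruses label only dividing cells. The injury probably depletes dividing progenitors, leaving fewer to infect even as stem cells survive and expand. It is also possible that similar numbers are infected and more then die, or that less virus reaches the injured SVZ.

Check first in a few pups, including hypoxia-only shams to show whether the contralateral side is a fair baseline. Calculate R, the injured side's labeled count divided by the contralateral count, at 48 hours and at your endpoint. If endpoint R is low, first try sampling about 1/R times as much injured tissue, which addresses the shortfall whatever its cause.

One way to score fates is to wait until three weeks after injury and stain for GFAP (astrocytes) and GST-pi (oligodendrocytes), keeping weakly stained and double-negative cells separate. Report each fate both as a fraction and as a count per matched section. For any fate, the ratio of injured to contralateral counts is R × (injured fraction / contralateral fraction), with R taken from the same region and time. In this model, the astrocyte share of labeled white matter cells rises roughly 2.5-fold, which means more labeled astrocytes only if R exceeds about 0.4.

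Before inferring that cells switched fate, ask whether different cells were labeled or survived. Count EdU-positive SVZ cells in littermates at injection time, and stain labeled cells for apoptosis. A 48-hour R below the corresponding EdU ratio is a reason to investigate early death or delivery, while a later fall in R can reflect differences in survival, proliferation or migration.

The deficit holds with two different retroviral vectors in rats given carotid occlusion and 75 minutes of 8% oxygen on this schedule. With other injection times or routes, milder injuries, mice, adults or vectors that infect nondividing cells, record totals anyway, and measure R before committing extra animals. Equal sampling is right when endpoint R is near 1. By default, expect fewer labeled cells on the injured side, size your sampling from endpoint R, and report counts beside percentages.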